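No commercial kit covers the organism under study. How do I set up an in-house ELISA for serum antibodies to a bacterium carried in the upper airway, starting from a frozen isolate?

I would start with an indirect ELISA on whole-cell sonicate. Streak the isolate, confirm identity and purity, and grow one large batch to mid-log phase at the appropriate containment. Wash three times in PBS to remove medium proteins, sonicate on ice with aerosol containment, clarify and filter sterilize. Measure protein and freeze single-use aliquots at −80°C.

Coat high-binding plates overnight at 4°C with 100 µL per well in PBS. Block for an hour with 1% BSA, then add serum for two hours and species-matched anti-IgG HRP for one, washing between steps with PBS containing 0.05% Tween 20. Keep azide out of the conjugate. Develop with TMB for about ten minutes, stop with acid and read at 450 nm.

First run a checkerboard of antigen (1 to 10 µg/mL), serum (threefold steps from 1:100) and conjugate (1:5,000 to 1:20,000), choosing the best separation of positives from negatives. Every later plate needs blanks, negatives and a titrated positive pool as its standard. Human noncarriers often have antibodies from past carriage, so IgG-depleted serum makes a useful background control.

Check that preabsorbing sera with your organism removes much more signal than a related commensal does. If cross-reactivity dominates, move to a purified protein or capsular polysaccharide. Killed whole cells are better when surface antibodies are your main interest.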